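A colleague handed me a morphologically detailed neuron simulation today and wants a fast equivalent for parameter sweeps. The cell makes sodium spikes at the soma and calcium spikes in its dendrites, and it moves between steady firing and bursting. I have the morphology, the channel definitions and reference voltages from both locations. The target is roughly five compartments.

My first instinct is to merge branches and correct the area, but that pulls the two spike generators together. The casualty depends on the cell: Purkinje models can lose steady firing, while neocortical pyramidal models can lose bursts. Piling on dendritic load does not replace distance.

So I will spend one compartment on distance itself. The layout will be the original soma, a long slender link with active dendritic membrane, and three collapsed cylinders. Each of those three gets radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ from its branches' radii and lengths. Original dendritic area divided by new dendritic area gives the multiplier for dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities.

Most of my time belongs to fitting the link, refreshing that multiplier as I go. A borrowed length is only a guess, since axial resistivity changes the answer. If bursts disappear, I will try shortening as well as lengthening. This approach has little validation, so I will accept it only when every mode matches at both recording sites.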